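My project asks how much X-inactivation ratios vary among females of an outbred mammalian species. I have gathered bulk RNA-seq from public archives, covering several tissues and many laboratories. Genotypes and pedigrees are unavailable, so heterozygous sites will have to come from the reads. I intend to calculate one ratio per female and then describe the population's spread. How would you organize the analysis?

Build it around deciding which samples can be interpreted. An archived library may be allelically imbalanced well beyond the X. It can survive reference-bias filters and yield a tight, uniform X ratio, inflating the very variance you want to measure.

Begin with mapping-bias correction. Choose the best-covered SNP in each gene, demanding ten reads from each allele and a cross-sample mean reference fraction of 0.40–0.60. Leave out pseudoautosomal and escape regions. With ten or more SNPs, fold the reference fractions as x = max(r, 1 − r) and maximize the likelihood under Normal(x; μ, σ) + Normal(x; 1 − μ, σ), for μ from 0.5 to 1.

Next, send two autosomes, those best matching the X in size, through that exact pipeline for every female. Expect 0.50–0.60 when they are balanced, and verify this baseline. A value of 0.60 or more on either disqualifies the sample.

Calculate the spread from the remaining X estimates, which now approximate cell fractions. State that the cutoff is empirical and that almost completely skewed females go undetected without DNA.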